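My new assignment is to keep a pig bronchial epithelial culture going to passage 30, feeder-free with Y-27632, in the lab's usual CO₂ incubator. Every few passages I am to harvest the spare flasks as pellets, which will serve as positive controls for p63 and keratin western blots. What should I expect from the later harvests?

I know that this much expansion at ambient oxygen can leave pig airway cells unable to hold together as differentiated monolayers or organoids. If anyone wanted those, I would start at 2% O₂.

These cells, though, go from flask to lysis buffer. All I need is yield and epithelial markers, and both stay normal even in cells that would fail to differentiate. I can expect steady growth and useful control lysates from the later harvests. I will use the usual incubator and collect the pellets on schedule.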